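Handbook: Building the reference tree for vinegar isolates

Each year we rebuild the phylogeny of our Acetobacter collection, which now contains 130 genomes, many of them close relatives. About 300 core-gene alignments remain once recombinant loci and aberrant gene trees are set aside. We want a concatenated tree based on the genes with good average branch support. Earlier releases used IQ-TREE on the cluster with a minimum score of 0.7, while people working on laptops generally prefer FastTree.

A quick FastTree run at 0.7 could label nearly every gene informative when IQ-TREE would reject roughly half. FastTree's SH-like supports are systematically higher than SH-aLRT supports, even on a common scale, so the filter can stop working without any error message.

1. Build gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, assigning one alignment to each core. This choice matters most, because our minimum score belongs to IQ-TREE. Budget about five times as long as for a FastTree workflow, and narrow the models with `-mset` if time is short.
2. Compute each gene's total internal support divided by its number of internal branches, then divide by 100. Keep the zeros, since dropping them rewards poorly resolved genes. Begin with a minimum of 0.7–0.75.
3. Recalibrate if you must use FastTree. Run `FastTree -nt -gtr -gamma` in double precision, which handles very short branches better. Score about 50 representative genes in both programs and select the FastTree minimum giving the most matching keep-or-drop decisions. It will probably be higher. This approach is untested, so try the value on other genes. Return to IQ-TREE if the rankings diverge widely, because no threshold can repair that.
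4. Look at a histogram of scores and the share retained. If FastTree accepts almost everything, rescore a sample in IQ-TREE to learn whether the genes deserve it. The gap is documented only narrowly and may differ for proteins or distant taxa.
5. Analyse the concatenation in IQ-TREE with model selection and several independent searches, because one search can stall on a local optimum.
6. Compare the result with a tree from every screened gene, as filtering is not known to improve accuracy. A match tells you little when few genes were removed.
7. Put the program, model, minimum score and retained share in the release notes, so that different years can be compared.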